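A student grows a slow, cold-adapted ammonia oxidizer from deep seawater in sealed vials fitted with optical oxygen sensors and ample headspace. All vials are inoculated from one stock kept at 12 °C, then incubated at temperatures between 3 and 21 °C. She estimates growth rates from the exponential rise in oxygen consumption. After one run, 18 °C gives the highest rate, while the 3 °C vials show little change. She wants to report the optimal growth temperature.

**1. Serial transfer comes first. How should she do it?**
She should carry 15, 18 and 21 °C, plus a 12 °C control, through at least three passages, transferring at identical nitrite concentration and dilution.

**2. Why are two runs insufficient?**
However precise the sensor, each run spans few generations. An early leader can keep slowing beyond passage two. Evidence for this is limited, so she should plot her own rates against passage number.

**3. What should she report, and when?**
The optimum is the fastest temperature whose rate stays stable relative to the control. Including the cold end, she should allow about a year.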